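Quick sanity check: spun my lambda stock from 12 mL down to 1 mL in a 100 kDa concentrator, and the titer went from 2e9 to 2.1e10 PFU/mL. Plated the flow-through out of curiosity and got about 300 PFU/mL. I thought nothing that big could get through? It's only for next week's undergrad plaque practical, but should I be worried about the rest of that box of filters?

No, your filters are fine. You loaded 2.4e10 PFU and recovered 2.1e10, or about 88%, which is indistinguishable from complete recovery in a plaque assay. The 11 mL of flow-through held about 3,300 PFU in total, so roughly one phage in seven million ended up there.

Lambda is indeed far bigger than the cutoff, but that rating is nominal, and concentrators aren't made to be absolute virus barriers. A rare oversized pore or slight seepage at the seal can let a few through. Carryover could do it too, since your entire flow-through count amounts to less than 2 nL of the starting stock. A torn membrane would give flow-through titers many orders of magnitude higher, along with poor recovery. Keep using the box, and just treat the flow-through as phage waste.

For the practical:

- Keep the stock at 4 °C in SM or another buffer with about 10 mM magnesium, which stabilizes lambda. Use the same buffer for dilutions, and avoid EDTA and freezing.
- Have students plate 100 µL of the 1e-6, 1e-7 and 1e-8 dilutions. These should give about 2,100, 210 and 21 plaques, so everyone sees a crowded plate and at least one countable one.
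- If time is short, hand out aliquots already diluted 1e-4, which saves tubes and protects your main stock.
- Grow the host with 0.2% maltose and 10 mM magnesium sulfate, since maltose induces the lambda receptor. Allow 15 to 20 minutes for adsorption at 37 °C.
- Hold the top agar at about 48 °C until the moment it's needed, because lumpy overlays spoil a lot of class plates.

Run the dilution series once yourself a couple of days beforehand, using the class host and plates, and include a no-phage control.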